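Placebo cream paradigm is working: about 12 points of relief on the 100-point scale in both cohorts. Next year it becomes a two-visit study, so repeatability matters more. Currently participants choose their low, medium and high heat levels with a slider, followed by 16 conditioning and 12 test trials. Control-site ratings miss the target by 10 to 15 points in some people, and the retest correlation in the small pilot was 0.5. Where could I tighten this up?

I'd replace the slider with computer-controlled calibration, since self-selected heat often feels different when delivered unpredictably.

1. After familiarisation, deliver about 18 heats in random order within tolerance, using the task's timing and control cream. Fit each person's ratings to find temperatures for 30, 50 and 70.
2. Check each level twice, adjusting by 0.5 °C if it misses by over 10 points.
3. Rotate skin patches and counterbalance cream sites to limit drift.
4. Increase to 20 to 24 test trials, with a conditioning top-up midway, because difference scores are noisy.
5. Recalibrate at visit two, keeping the experimenter, script and time of day constant.

A retest correlation of 0.5 is respectable for placebo relief, though imprecise in a small pilot, so plan your sample around modest reliability.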